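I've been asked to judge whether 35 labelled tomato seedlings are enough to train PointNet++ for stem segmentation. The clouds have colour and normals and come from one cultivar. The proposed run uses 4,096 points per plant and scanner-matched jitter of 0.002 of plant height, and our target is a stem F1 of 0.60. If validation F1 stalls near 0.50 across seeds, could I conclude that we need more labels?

I'd be blaming sample size after trying just one strength of regularisation, chosen for its realism. A small dataset can look inadequate when the learner is allowed to memorise it, and lifelike perturbations are probably too slight to stop that.

At 0.002, each of my 35 stems stays almost exactly in place from epoch to epoch. The network may have little reason to use colour or normals, so the score could understate what these labels can support. Agreement between seeds wouldn't reveal this.

I couldn't draw that conclusion yet. Jitter of 4-11% of height, despite visibly destroying organ shapes, can add about 15 points of stem F1 on this kind of data. The evidence is too thin to promise that, but such a gain would cover our shortfall.

Before requesting labels, I'll compare σ = 0, 0.02, 0.04, 0.08 and 0.12 on unit-height plants, with normals computed first. Only training coordinates will get the Gaussian noise, unclipped and fresh at each load. I'll push further if mean stem F1 is still improving, choose within the plateau, and test that setting against our target on untouched plants.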